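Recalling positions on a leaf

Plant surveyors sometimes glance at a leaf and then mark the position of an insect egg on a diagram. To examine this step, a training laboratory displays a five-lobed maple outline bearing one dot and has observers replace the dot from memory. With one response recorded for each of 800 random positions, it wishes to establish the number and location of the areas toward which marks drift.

It is tempting to fit five prototypes, one per lobe. Whether these sit at lobe centers or tips, the count comes from the analyst and may be too small. Estimate a continuous density instead, allowing for graded concentrations along margins and near vertices.

Use serial reproduction to amplify the weak bias in individual marks. Begin with about 500 uniformly distributed dots. Present each for one second and, after a one-second pause, collect its reproduction on a randomly repositioned leaf. Relay the result to an observer who has not served in that chain. Repeat about 20 times, or longer if successive distributions still differ.

Apply Gaussian smoothing at about 0.025 of image size to the last generation. Record the location, strength and elongation of each region, accepting only peaks that recur in separate halves of the chains and under other bandwidths. To distinguish attraction from locally low noise, verify that adjacent errors agree in direction beyond chance.

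The resulting count describes this group and outline at the stated exposure, contrast and bandwidth. It does not establish how surveyors remember real leaves over minutes.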